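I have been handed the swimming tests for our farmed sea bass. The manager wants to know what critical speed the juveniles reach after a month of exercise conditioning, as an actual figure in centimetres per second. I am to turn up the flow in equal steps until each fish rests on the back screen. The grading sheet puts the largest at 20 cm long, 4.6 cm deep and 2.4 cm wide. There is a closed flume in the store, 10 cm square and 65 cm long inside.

My first question is how much of that flume a bass fills. Treating the body as an ellipse, I get A = π × 4.6 × 2.4/4, about 8.7 cm², or 8.7% of the section. It is tempting to accept anything under 10%, but at this level I could lose something like a fifth of the speed. Water accelerates unevenly past the body, and a hemmed-in fish tends to beat faster and burst instead of widening its stroke. Seeing the tail clear the walls would not reassure me.

Could I fix the numbers later? The solid-blocking factor is 1 + 0.4(L/T)b^1.5, using length L, maximum thickness T and fractional blockage b. I make that about 1.09, which would leave most of such a loss in place.

So width is where the money should go. Since the manager wants an absolute figure, I choose b = 0.02, and √(A/b) rounds up to a 21 cm side. If our pump cannot exhaust a bass in that, my fallback is 14 cm, which stays below 5%. I must redo these sums if the fish grow before testing.

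The stored flume is also short, at just over three body lengths, and that alone might cost a tenth or more. I want at least four lengths, or 80 cm, so the fish can sprint and regain position.

Before trusting the fallback, I would borrow a section near 2% and swim size-matched bass in both, each calibrated separately, with the same increments and fatigue rule. Another cramped flume might simply share the bias.

I will mount a camera overhead too. Stalled tail amplitude with rising frequency, surging and retreating, or large differences among fish would suggest too little width. Unusually fixed station holding would suggest too little length.

These limits come from young grass carp, and 5% is an untested compromise, so my report must say what I actually verified for bass.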